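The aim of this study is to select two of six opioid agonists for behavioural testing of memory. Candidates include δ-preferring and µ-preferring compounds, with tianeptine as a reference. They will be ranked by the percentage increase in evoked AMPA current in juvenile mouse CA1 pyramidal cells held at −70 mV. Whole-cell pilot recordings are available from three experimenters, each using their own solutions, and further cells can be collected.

Rankings will use only cells recorded with 100 µM pipette spermine under GABA-A blockade. Otherwise, polyamine washout could raise baselines and make active compounds look inert, since tianeptine and δ agonists apparently act by relieving postsynaptic polyamine block. As published findings are mixed, we will first verify spermine dependence with tianeptine in interleaved cells followed from break-in.

Direct µ enhancement is disputed even where polyamines are preserved. Candidates will therefore also undergo field recordings with and without GABA-A blockade, and effects lost under blockade will be classed as probable disinhibition.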